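A neurologically impaired mouse that hangs from a cage lid as long as a healthy one is easily scored as strong. Yet it probably lasts by keeping still, hooking its hind paws and wrapping its tail. A thin rod, which offers fewer holds, exposes the deficit.

Immunologists can be misled too. Certain adjuvants suppress cultured T cells through both nitric oxide and prostaglandin E2. Inhibit nitric oxide production alone and proliferation hardly recovers, so it seems irrelevant until the prostaglandin is blocked as well. Both assays record an end result that can be reached in more than one way.

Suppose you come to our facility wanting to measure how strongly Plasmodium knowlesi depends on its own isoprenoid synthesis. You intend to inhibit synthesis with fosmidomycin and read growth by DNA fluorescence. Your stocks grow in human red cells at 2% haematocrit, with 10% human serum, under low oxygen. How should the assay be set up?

Growth, like hanging time, doesn't reveal how it was achieved. Synthesis is the grip you mean to test, and serum lipids may offer another hold. If so, the IC50 will be raised and you will underrate synthesis. Unlike the prostaglandin, which has a convenient inhibitor, this supply has to be extracted, and some may remain.

In P. falciparum, just 10% human plasma provides enough salvageable lipid, probably geranylgeraniol, that delipidation cuts the fosmidomycin IC50 about threefold. For your species this is a suspicion, which we advise testing. Split each donor's serum, delipidate one portion and dialyse away the solvent. Supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Run both together, adding an arm with 5 µM geranylgeraniol, which should raise the IC50 if salvage operates. Report potency by medium, because even in P. falciparum neither delipidated plasma nor lipid-rich albumin eliminates salvage.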